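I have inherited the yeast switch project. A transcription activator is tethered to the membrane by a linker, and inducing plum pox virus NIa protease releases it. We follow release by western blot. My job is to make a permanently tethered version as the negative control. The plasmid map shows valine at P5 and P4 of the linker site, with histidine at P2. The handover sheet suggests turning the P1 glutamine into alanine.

Before ordering primers, I should read the mutant as the enzyme would. It favors valine at P4 and a small P1′, and it sometimes accepts an odd P1. I'll write out P8 to P3′ and slide the cut up to two residues either way, looking for a P4 valine paired with alanine, serine, glycine or threonine at P1′.

One step upstream fits. My P5 valine becomes P4, histidine becomes P1, and the very alanine I meant to add becomes P1′. That control could still release activator. So I'll replace both P2 and P1 with alanine and scan again.

I can't assume that this is enough. The shifted cut is inferred from one protein, and protection by the double change has been shown only for the turnip mosaic enzyme. I'll tag both ends and blot wild type, single and double mutants with active and inactive plum pox protease. The control passes only if I see no fragments. Extra full-length protein might just mean slower cutting.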